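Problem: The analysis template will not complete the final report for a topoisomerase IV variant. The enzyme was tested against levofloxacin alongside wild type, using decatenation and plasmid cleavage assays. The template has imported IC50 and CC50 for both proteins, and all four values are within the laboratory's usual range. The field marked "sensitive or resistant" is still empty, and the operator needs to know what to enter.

Cause: Those values establish only potency. A resistant enzyme can keep its IC50, and even show a lower CC50, while drug-induced breakage almost disappears, because CC50 is measured against its own ceiling.

Remedy: Enter "undetermined, potency retained" and retrieve the gels. For equally loaded, active enzymes, measure linear DNA at saturating levofloxacin as a percentage of input. Subtract each enzyme's no-drug percentage, then divide the variant's net value by wild type's across replicates. Enter "sensitive" only if this plateau is preserved. A marked drop supports resistance, while a modest one is a partial response.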